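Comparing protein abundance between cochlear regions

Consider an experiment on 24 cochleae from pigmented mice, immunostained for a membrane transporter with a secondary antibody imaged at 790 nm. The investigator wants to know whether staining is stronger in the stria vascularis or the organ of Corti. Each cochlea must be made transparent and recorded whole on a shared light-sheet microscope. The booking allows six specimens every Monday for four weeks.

The waiting time should govern how these specimens are cleared. A single batch stored in dibenzyl ether (DBE) seems sensible because many dyes tolerate it. After one to two weeks, however, the stria acquires nonspecific fluorescence at 647 nm and, almost invariably, at 790 nm. This can surpass true staining and inflate the regional ratio. Subtracting neighbouring background fails because the excess is local, and random imaging order merely redistributes it.

One remedy is to begin dehydrating six cochleae about three days before each booking, and image them within a week of entering DBE. The remainder can wait dark at 4 °C in PBS with azide, a reasonable though untested hold.

Alternatively, transfer ethanol-dehydrated specimens directly into ethyl cinnamate, where they remain stable for several weeks. This leaves more strial pigment, so confirm that the transporter is detectable. With either medium, avoid rocking, which can rupture the organ of Corti.

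The time limits are qualitative. Verify them by plotting regional intensity against storage time in controls without primary antibody.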